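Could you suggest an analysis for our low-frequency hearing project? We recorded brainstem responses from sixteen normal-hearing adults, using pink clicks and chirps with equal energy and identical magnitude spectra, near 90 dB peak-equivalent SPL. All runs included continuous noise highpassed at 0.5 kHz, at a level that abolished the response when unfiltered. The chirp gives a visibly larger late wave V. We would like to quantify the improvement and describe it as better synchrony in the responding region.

Your planned reading is reasonable, and a direct paired comparison will do.

I would hesitate if these were unmasked responses. Loud chirps can reduce the contribution of the cochlear base, probably by separating its response to low frequencies from its response to its own frequencies. Pink spectra make that loss larger, so broadband gain mixes an apical improvement with a basal penalty. Your highpass noise, however, masks the base in every run. It supplies no time-locked response to either stimulus, so there is no basal contribution to lose.

First, average the click and chirp trials separately for each listener, using the same filters and rejection rules. Next, align the two waveforms and choose a common wave-V window, placed late enough for this apical response. Integrate absolute amplitude within it and calculate 100 × (chirp − click)/click. Finally, bootstrap over listeners, keeping each pair together, to obtain an interval.

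Describe the result as chirp benefit for the region below about 0.5 kHz. A full series of masking cutoffs is unnecessary for that.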